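See a peak in a ChIP-seq profile, and you may wrongly conclude that a protein gathers there. The method sequences DNA captured along with that protein, but some sites yield extra DNA before any capture, probably because they fragment and are recovered more easily. A plentiful supply passes for binding.

Yeast geneticists can be fooled too. They take a small gain in volume before commitment to division as a sign of a missing brake. Yet a moderately slow grower waits just as long as a normal cell born the same size, and simply adds less.

In each case, the number depends on two quantities and is credited to one. Keep that in mind for this problem.

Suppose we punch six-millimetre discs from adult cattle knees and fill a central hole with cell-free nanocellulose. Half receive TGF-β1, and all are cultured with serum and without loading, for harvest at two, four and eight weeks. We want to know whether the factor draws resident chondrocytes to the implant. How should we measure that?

Any tally of arrivals depends on how many are free to travel as well as on how strongly they are drawn. A group with a larger supply will look better at attracting.

What sets the supply here? You couldn't deduce it, but it appears to be erosion. The thin articular covering, the lamina splendens, can peel away in culture and apparently release cells. Eroding controls then resemble those high-yield DNA sites, while cartilage protected by TGF-β1, like slow yeast, scores low for the wrong reason. We might discard a useful factor. Findings differ between laboratories, so we must test the link ourselves.

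Cut vertical sections, including some from fresh explants, and code the slides. Grade each surface: 0 for smooth, 1 for loss of the lamina splendens, 2 for moderate superficial erosion and 3 for complete surface loss. Count implant cells on the same section. Report the overall comparison, then compare at similar grades and times, a sensible though unvalidated check. If the groups' grades barely overlap, report that attraction cannot be separated from release.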